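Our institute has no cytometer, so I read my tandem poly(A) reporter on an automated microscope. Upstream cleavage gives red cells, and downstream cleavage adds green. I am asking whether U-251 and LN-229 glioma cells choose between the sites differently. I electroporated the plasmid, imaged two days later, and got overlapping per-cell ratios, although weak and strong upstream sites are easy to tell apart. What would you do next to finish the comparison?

I would change the delivery before collecting more images. Transient plasmid can blur a difference between lines whichever instrument reads it, and distinguishing site strengths does not rule that out. Genomic integration can bring the difference back.

Move the weak-site reporter, and a control with no upstream site, into a doxycycline-inducible piggyBac vector with rtTA and a selectable marker. Electroporate with transposase to make three separate pools per construct per line. Select for about a fortnight, until an unselected culture given no transposase stays dark on induction.

Then induce both lines side by side and image at around 48 hours. Segment the red cells, remove background, and calculate each pool's score:

Score = median log2(red/green) − the same line's control median.

The higher-scoring line uses the upstream site more. Run your statistics on pools, since fields and cells are not independent replicates.

Support for this approach is still limited, so confirm the direction by RT-qPCR of proximal and distal isoforms from several native genes, including some with intronic sites.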